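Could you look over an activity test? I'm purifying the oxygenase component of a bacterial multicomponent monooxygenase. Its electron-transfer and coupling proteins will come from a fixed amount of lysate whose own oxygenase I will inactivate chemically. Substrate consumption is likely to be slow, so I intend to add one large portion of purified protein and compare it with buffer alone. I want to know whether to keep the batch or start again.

Replace the single large addition with a dose series that reaches well down into small amounts. When lysate provides the partners, extra oxygenase can reduce the total rate. Iron-deficient oxygenase from Rhodococcus isoprene monooxygenase does this: about 0.1 mg per mg of lysate protein returns propyne-treated lysate to full activity, but 0.25 mg per mg does not, perhaps because the excess sequesters scarce partners. Your enzyme may or may not behave alike, and one weak reading could not distinguish an overdose from a dead batch.

1. Measure the protein concentration of the inactivated lysate and dispense equal portions.
2. Add oxygenase at 0, 0.025, 0.1 and 0.25 mg per mg of lysate protein, in duplicate. Top up with storage buffer so that every reaction receives the same volume.
3. Include lysate taken through the same handling without the inactivator. This shows the rate you are trying to recover.
4. Measure initial rates, subtract the zero-dose background, and plot the remainder against dose. If it is still climbing at 0.25, extend the series upward. If it turns down, work below the downturn.
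5. Divide the net rate by the mass of added oxygenase to get specific activity, using only doses over which the two are proportional. Points on a plateau or a decline will understate it.

Should every dose fail, try adding purified coupling protein and ferredoxin, if your system uses one, equimolar with the oxygenase. For the isoprene enzyme, all three at 5 µM roughly double the rate of untreated lysate, so the combination has a reasonable chance of helping in an inactivated one. Run the partners without added oxygenase too, since they could stimulate any surviving native enzyme.

Keep the batch if any dose gives reproducible activity above its control, even if the largest dose looks poor.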